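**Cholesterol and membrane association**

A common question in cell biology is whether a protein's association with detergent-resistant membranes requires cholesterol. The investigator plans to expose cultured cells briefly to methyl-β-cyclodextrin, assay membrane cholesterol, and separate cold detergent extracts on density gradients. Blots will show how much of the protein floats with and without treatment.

Prepare four conditions: vehicle, treatment, treatment followed by cholesterol, and treatment followed by equally long recovery. Fractionate all four regardless of the cholesterol reading. In each, measure cholesterol, phosphatidylcholine and sphingolipids per milligram of protein.

Cholesterol alone is an unreliable guide. In mouse N2a cells, mild treatment can displace proteins while bulk cholesterol holds steady and the other two lipids' shares drop. Adding cholesterol nevertheless reverses the displacement. This evidence covers two proteins and one detergent, and findings vary among laboratories, so establish what your own cells do.

Is this design certain to identify the cause? No. It shows which lipids fall in bulk, but not which one moves the protein, and it may miss a surface cholesterol loss. The add-back, 1 mM water-soluble cholesterol for 30 minutes at 37°C, is workable without being proven best.

Attribute a shift to cholesterol loss when only cholesterol falls and add-back restores both lipid and protein while recovery does not. Otherwise, describe the shift as cyclodextrin-sensitive, and lower cholesterol independently if you need the cause.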